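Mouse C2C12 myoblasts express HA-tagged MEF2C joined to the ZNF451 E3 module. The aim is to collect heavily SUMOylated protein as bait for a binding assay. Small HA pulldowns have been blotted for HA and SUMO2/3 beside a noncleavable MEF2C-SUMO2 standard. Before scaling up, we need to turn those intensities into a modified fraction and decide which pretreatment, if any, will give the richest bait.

Grow the cells without proteasome inhibitor, and make the control bait with both SUMO-interacting motifs mutated, since one intact motif can sustain activity in cells.

To see why, suppose a pulldown contains N molecules, of which a fraction f carries one SUMO. The HA signal is aN and the SUMO2/3 signal is bfN, where a and b are detection constants. Their ratio is R = (b/a)f. The standard has f = 1, so f ≈ R/R(standard). Extra SUMOs per molecule make this an overestimate.

In a simple steady state, f = k/(k + d), where k describes conjugation and d describes conjugate loss. MG132 is meant to shrink d, which helps only if degradation contributes appreciably. However, it also strands SUMO2/3 on other proteins, probably reducing k by starving the module. Thus f can fall.

This mechanism is unproven, and laboratories report mixed outcomes. Measure R, total fusion and free SUMO2/3 in small myoblast cultures with and without MG132, and treat the large batch only if the signal improves.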